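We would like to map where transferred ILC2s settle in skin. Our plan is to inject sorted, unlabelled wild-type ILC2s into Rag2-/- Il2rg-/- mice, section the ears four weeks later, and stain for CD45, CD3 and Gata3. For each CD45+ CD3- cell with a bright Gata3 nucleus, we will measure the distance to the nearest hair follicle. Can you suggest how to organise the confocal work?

First make sure the cells you map are the ones you injected, which Gata3 cannot establish. By flow cytometry, the lungs of some untransplanted mice of this strain contain a few Gata3-high cells lacking ST2 and CD25. Other colonies can look empty, with results differing by laboratory, so your skin sections need their own check.

1. Use donors with a permanent label, such as ubiquitously expressed tdTomato. This matters most because you are assigning origin cell by cell. Requiring ST2 and CD25 is serviceable for mature lung ILC2s after marrow transfer, but has not been shown to work in skin.
2. Prepare about three hosts identically, omitting only the cells.
3. Stain their ears beside recipient and wild-type ears, including controls that omit each antibody in turn. Keep CD45, since keratinocytes also express Gata3.
4. Image equal areas with identical settings and score them blind. Candidates in uninjected ears give you the host background, while wild-type ears confirm that you can detect ILC2s.

Switch to reporter donors, and measure follicle distances only for candidates carrying the label.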